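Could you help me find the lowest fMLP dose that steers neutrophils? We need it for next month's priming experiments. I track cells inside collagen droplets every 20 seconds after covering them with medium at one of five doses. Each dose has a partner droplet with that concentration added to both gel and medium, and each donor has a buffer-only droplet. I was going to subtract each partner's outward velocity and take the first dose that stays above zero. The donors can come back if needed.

That calculation could put your threshold too high. Cells can drift outward in the partner droplets, possibly because collagen adsorbs fMLP and lowers its free concentration inside. You would then be subtracting real chemotaxis. Losing 0.5 µm/min costs a strong response about a tenth, but could wipe out one near threshold.

First, complete the design. Bring the donors back and run buffer-only droplets alongside medium-only, both-compartment and gel-only fMLP at each dose. Keep 20-second frames throughout, since the interval affects apparent speed, and embed stationary beads to measure jitter.

Next, convert positions to distances r from the droplet center. Outward velocity is v = mean[r(t+Δt) − r(t)]/Δt, speed is s = mean(step length)/Δt, and the chemotactic index is v/s. Use your existing movies to choose a single window, remembering that v may crest around five minutes and fall after ten.

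Once you have confirmed that buffer-only v is close to zero, build the dose curve from v(medium only) − v(buffer only), with confidence intervals across donors. Use the partners to measure chemokinesis, s(both) − s(buffer only), and plot their drift separately. Wherever that drift is positive, your original subtraction is conservative, and a zero cannot rule a dose out.

Take the lowest dose whose interval lies above zero and which passes two checks. Gel-only fMLP should give negative v, though not necessarily of equal size, since exposure histories differ. The outward v should also exceed the values obtained by randomly rotating stimulated tracks about their origins, away from the rim. This catches motility artifacts that sluggish buffer-only cells would miss.

The drift has little evidence behind it so far, and fMLP consumption or edge effects might also explain it. Measure it at every dose. Where it is absent, your subtraction is fine.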